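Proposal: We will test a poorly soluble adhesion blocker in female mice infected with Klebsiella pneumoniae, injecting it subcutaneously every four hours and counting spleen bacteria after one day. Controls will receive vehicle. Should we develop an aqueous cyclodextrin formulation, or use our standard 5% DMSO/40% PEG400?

Review: Your baseline animals receive a substantial treatment of their own. If it moves the outcome as the drug should, little difference remains to detect. Malaria parasites engineered for switchable protein depletion can likewise transport poorly before the switch, possibly through incomplete expression, making the protein seem unimportant.

Here the solvents might ease the infection and get a useful blocker discarded. For Klebsiella that is only a suspicion. However, 40% PEG400 stops Pseudomonas aeruginosa growing, and this mixture can lower its organ counts from a distant injection site.

Matched controls cannot recover a masked benefit, so put inactivity before solubility. Start with 10–20% w/v cyclodextrin. Run Klebsiella growth curves with it, then pilot it against equal-volume saline in infected mice on your schedule. Accept it only if any shift is small beside the expected benefit.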